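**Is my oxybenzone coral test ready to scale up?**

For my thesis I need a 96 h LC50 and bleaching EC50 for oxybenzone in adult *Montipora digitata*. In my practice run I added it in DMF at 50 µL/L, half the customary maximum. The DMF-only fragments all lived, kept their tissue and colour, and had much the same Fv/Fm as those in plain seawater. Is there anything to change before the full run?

**Best answer**

I would change the dosing. At 50 µL/L, DMF can already make this species push out its mesenterial filaments, the threads it digests with. None of your four endpoints captures that stress, and they can stay flat even at around thirty times your dose.

Oxybenzone dissolves well enough to skip the carrier:

1. Stir an excess into seawater in glass for 48 h or longer at your test temperature.
2. Leave it standing for at least an hour, then draw the central 80% with a glass pipette, keeping clear of particles.
3. Make your series from this stock and renew the solutions at 48 h.
4. Analyse fresh and aged water. Expect possible shortfalls of a quarter to a half, and use mean measured concentrations when they lie outside 80–120% of nominal.

If you are stuck with DMF, aim for no more than about 6 µL/L throughout. The evidence is too thin to call any dose safe, so count fragments with ejected filaments or deeply retracted polyps under a stereomicroscope. Higher counts in solvent controls than in seawater mean possible confounding and a need for less DMF.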